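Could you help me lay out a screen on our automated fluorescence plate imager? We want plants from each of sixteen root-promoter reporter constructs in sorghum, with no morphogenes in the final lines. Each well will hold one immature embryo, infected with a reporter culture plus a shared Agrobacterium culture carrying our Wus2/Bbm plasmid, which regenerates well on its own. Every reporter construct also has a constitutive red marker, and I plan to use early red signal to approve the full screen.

Red signal shows only delivery, so approve the screen on regenerated plants. Your shared plasmid could fail as a helper despite working alone. Limited evidence shows this for Axig1:Wus2 in RTx430, and your combination needs its own check.

Take one reporter and one embryo batch. Give half the mixed infections your helper and half pGL190, a working helper with PLTP driving Wus2 and Bbm. Add wells with each culture alone. Genotype the regenerants and count independent reporter events lacking morphogenes. Keep yours if it does equally well, and switch all sixteen if only pGL190 delivers.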